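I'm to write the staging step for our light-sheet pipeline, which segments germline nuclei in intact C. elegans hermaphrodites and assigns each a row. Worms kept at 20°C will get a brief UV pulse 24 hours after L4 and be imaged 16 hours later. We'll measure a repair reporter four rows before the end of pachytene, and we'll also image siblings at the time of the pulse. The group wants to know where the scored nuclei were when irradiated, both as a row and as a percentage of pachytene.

The speed I put into the code matters most. One row per hour would send these nuclei back 16 rows, to row 20. But nuclei slow through prophase, from about 1.2 rows per hour leaving the transition zone to 0.8 from mid-pachytene and 0.57 late on. Over my stretch, the familiar rule overstates travel by about half, however accurately the software finds the rows.

1. I'll set row zero at the end of pachytene, where rows narrow to two nuclei. The later rates are tied to that landmark, and the gonad will lengthen during the experiment.

2. I don't know whether our UV dose alters the pace, so I'll request a check in Dendra2::H2B worms given the same pulse. We'll photoconvert rows 19–21 at 405 nm in at least five gonads and recount from row zero after 10 hours. About eight rows of movement means I keep the rates above. Otherwise, we'll measure late pachytene too and enter our own values.

3. My first setting will be the mid-to-late average, 0.68 rows per hour. Distance is rate × hours, so 0.68 × 16 gives about 11 rows. Adding the four rows at scoring puts the nuclei about 15 rows from the end at the pulse.

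4. I'll get pachytene length at both ages, using the siblings for the pulse and the experimental animals for the endpoint. It grows from over 40 rows one day after L4 to over 60 a day later, so the denominator matters.

5. I'll calculate percentage through pachytene as 100 × (1 − rows from the end ÷ length). If the lengths were 42 and 56 rows, row 15 would be about 64% and 73%, respectively.

I'll have the pipeline export the starting row, the rate used and both percentages, each labeled with the age that supplied its length.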